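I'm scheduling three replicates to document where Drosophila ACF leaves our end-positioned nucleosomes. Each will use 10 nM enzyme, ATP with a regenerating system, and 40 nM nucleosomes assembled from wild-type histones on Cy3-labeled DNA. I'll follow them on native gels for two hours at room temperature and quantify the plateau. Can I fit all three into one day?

Running out of ATP is the usual fear with a plateau, but your regenerating system takes care of that over two hours.

I did consider whether you would be stopping the clock ahead of a slow response. Mildew resistance in certain plant mutants gets overlooked, probably because the fungus is counted before the leaves react.

For that to mislead you, there must be a later phase to miss. Nucleosomes whose only intact acidic patch faces the flanking DNA have one: limiting ACF centers them early, then takes overnight to days to move them toward the far end. Your wild-type octamers have two intact patches, so the center really is their destination.

Go ahead with all three in one day. Stagger the starts for comfortable pipetting, measure the centered fraction of each lane, and report the mean plateau with its spread.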